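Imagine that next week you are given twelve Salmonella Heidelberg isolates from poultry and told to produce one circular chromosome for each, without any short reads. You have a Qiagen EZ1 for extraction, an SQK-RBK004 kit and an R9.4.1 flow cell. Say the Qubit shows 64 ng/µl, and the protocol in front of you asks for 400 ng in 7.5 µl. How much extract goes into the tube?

Most of you got just over six microlitres. But go above two microlitres of EZ1 eluate and you inhibit the rapid library prep. We know that from working at the bench, not from a documented comparison, and you should still stick to it. Happily, you don't need 400 nanograms. Around 125, diluted and unpurified, can close this chromosome, and routine cleanup buys nothing detectable. Save the beads for extracts that fall well short of that. Yours gives 128 nanograms in two microlitres, so take two, add five and a half of water, and barcode it.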